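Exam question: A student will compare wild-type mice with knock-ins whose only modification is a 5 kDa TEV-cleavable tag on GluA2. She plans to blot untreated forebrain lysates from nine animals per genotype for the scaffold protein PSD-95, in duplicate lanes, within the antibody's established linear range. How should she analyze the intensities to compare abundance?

Model answer: Saturation is no concern, because she is working within the linear range. The design does resemble a risky one, in which a protein is altered in one group and may register differently. Even a small tag can smear GluA2 and mimic reduced abundance, so GluA2 itself should be blotted with and without protease in both genotypes, and judged from the cleaved samples.

That artifact requires a tag on the protein being measured. PSD-95 is untagged in both groups, and the denaturing gel separates it from the receptor.

The ordinary analysis of untreated lysates therefore applies. She should normalize each lane to loading, average the duplicates for each mouse, and report the ratio of genotype means, with a confidence interval based on nine animals per group.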